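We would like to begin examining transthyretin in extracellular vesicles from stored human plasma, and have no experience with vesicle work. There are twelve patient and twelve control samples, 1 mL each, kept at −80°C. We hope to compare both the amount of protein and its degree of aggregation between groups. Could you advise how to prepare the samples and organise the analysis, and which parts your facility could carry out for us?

I'd isolate vesicles by size exclusion chromatography, then measure total and aggregated transthyretin separately. The main difficulty is that free transthyretin is abundant and its aggregates can co-elute with vesicles, so pilot everything on spare plasma first.

1. Check that the groups match for anticoagulant, processing, storage and freeze-thaw history. Record genotype and treatment, since stabilisers and silencers affect the results.

2. Thaw once, spin twice at 2,500 g for 15 minutes, and reserve 50 µL for plasma transthyretin.

3. Load 500 µL onto a qEV-type column in filtered PBS, keeping the remainder as backup. Pool and concentrate the vesicle fractions, processing blinded batches containing both groups.

4. Count particles and blot for CD9, CD81, albumin and ApoB to assess recovery and contamination.

5. Measure transthyretin by ELISA or denaturing western, reporting it per mL of plasma and per particle.

6. Assess aggregation by native PAGE and blotting, with recombinant tetramer and aggregated protein as controls. A filter trap is useful for larger species. For small oligomers, which detergent may disrupt, pilot cross-linking unlysed vesicles (titrate from 0.005% glutaraldehyde, 15 minutes, 37°C, then quench with Tris) before SDS-PAGE and blotting. Compare with control vesicles at equal transthyretin loading, since tetramer is normal and even soluble cargo can smear.

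7. Confirm vesicle association in a subset by density flotation or CD9 capture. Aggregates spiked into control plasma will reveal carryover.

Isolation, particle counting and electron microscopy are the best parts to hand to a facility, though which we could take on would need confirming. Please send the sample histories and keep the tubes frozen meanwhile.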